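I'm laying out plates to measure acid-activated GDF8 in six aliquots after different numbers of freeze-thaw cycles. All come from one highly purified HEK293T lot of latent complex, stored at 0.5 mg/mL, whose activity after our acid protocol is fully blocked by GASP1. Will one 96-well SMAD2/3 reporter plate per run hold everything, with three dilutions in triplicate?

That depends on whether anything else contributes to a signal you'll assign to one protein. Iron assays, for instance, can overstate extracted bacterial magnetic particles, probably because intact cells get counted too. With partly purified medium, acid can likewise raise reporter activity unrelated to GDF8, and measuring it takes extra wells.

Your lot, however, is highly purified, and a selective antagonist already accounts for its whole response. You can read it straight off the mature GDF8 curve.

One plate will do: 54 sample wells, 24 for eight standards in triplicate, and 18 for your usual blanks and untreated controls. Keep the dilutions below saturation and repeat on separate days.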